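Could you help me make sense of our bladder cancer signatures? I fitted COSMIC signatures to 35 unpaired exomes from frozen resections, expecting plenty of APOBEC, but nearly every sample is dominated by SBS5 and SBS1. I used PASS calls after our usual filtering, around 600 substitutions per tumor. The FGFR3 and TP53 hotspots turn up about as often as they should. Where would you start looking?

I would start with germline leakage. Inherited variants resemble SBS5 plus SBS1, and 600 substitutions is well above the roughly 200–300 typical of bladder exomes. PASS does not establish somatic origin, and hotspots would survive regardless.

- Check allele fractions and gnomAD matches. Clusters near 0.5 and 1 support leakage. Use current gnomAD exomes and genomes plus any local population panel, since older tables can lack even common alleles, which then pass at any cutoff.
- Filter at about 0.01% maximum ancestry-specific frequency, protect hotspots and apply a panel of normals. PureCN can help flag private germline variants.
- Refit with a bladder-specific signature set, since SBS5 readily absorbs leftovers. As a quick test, fit calls below 0.3 allele fraction separately and see whether SBS2 and SBS13 emerge.

If APOBEC peaks appear in the raw spectrum but not the fit, check the fitting settings and exome normalization. Sequencing a few matched normals would settle any remaining doubt.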